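Toeprinting is meant to locate obstacles to protein synthesis by detecting ribosomes halted on messenger RNA. Some sites that need the rescue factor EttA give no band, probably because the ribosomes fall off. A mutant factor that traps them can expose these sites.

The method needs both an obstacle and a ribosome that stays put. Any test with such a second condition can overlook real activity.

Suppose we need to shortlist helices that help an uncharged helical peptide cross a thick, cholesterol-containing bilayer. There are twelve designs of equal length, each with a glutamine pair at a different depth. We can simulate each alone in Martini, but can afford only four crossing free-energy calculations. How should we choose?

Water entry is the tempting score, but it too adds a condition. Easier crossing corresponds to the obstacle, and admitted water to the retained ribosome. Helpful but dry designs would be discarded.

In simpler model bilayers, central polar residues can lower the barrier by depleting lipid tails without drawing in water, so hydration and thinning misrank them. Reports from other labs are mixed, and in this membrane it is only a suspicion. No trap is needed to check, since the tails are already in the trajectory.

1. Run replicas of each design and polyleucine for at least 1 µs, rejecting any that stop spanning the bilayer.
2. Count tail beads within 2.0 nm laterally and 0.5 nm of the midplane, and water within 2.5 and 2.0 nm respectively. Recheck these cutoffs for the thicker membrane.
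3. Rank by tail loss relative to polyleucine, breaking ties with water.
4. Calculate barriers for the best three and the wettest remaining design.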